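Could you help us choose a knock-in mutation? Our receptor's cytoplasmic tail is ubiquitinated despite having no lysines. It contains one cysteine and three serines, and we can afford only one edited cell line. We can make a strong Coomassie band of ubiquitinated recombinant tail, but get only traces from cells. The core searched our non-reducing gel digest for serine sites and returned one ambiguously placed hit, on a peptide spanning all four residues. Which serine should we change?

Keep the cysteine in contention, because abundant thioesters, like serine esters, can survive boiling and in-gel trypsin digestion. Repeat the search with 114.0429 Da on cysteine, serine, threonine and lysine, and demand fragments that separate the candidates before editing. Evidence for survival is limited, so process a ubiquitin-charged E2 and its active-site serine mutant alongside fresh tail, omitting thiol reductants and iodoacetamide. Denature your cellular traces in room-temperature SDS, since heat and prolonged alkalinity still cause losses. If they show nothing, try a short pH 5 digest, checking this unproven option on the standards first.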